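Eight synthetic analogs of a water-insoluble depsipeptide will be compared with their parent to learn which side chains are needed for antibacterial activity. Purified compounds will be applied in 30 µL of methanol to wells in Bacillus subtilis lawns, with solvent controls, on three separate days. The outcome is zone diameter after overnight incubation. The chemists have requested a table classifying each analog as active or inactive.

No analog will be classified as inactive from its top dose alone. Hydrophobic peptides can lose their entire zone a tenfold step above the optimum, where a plateau model would predict full inhibition. How often this occurs is unknown, so every compound, including the parent, will receive 0.01, 0.1, 1, 10 and 100 µg in the fixed volume. Analogs will also be tested at the parent's optimum. Doubling series will refine both boundaries of any inhibition. The table will give the lowest active, optimal and highest active doses, and accompanying graphs will include all blank wells.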